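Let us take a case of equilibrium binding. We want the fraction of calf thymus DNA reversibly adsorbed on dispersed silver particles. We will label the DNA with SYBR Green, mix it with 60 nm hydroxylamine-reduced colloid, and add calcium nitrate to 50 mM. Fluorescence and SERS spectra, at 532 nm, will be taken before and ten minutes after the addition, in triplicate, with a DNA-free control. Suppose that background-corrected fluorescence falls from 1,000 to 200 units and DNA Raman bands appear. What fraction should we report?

The tempting calculation is (1,000 − 200)/1,000, or 80%. For that to hold, we need adsorbed DNA to be dark, free DNA to keep its brightness, and the particles to stay dispersed and exchange DNA with the solution.

Let's look at the particles first. Hydroxylamine-reduced silver is stabilised by charge, and roughly millimolar divalent cation is enough to aggregate it. At 50 mM calcium we are far past that point. DNA may give some protection, but calcium also screens and bridges DNA, so we expect substantial, largely irreversible clumping within ten minutes. DNA caught in those clumps can be quenched or settle out of the beam. The junctions between particles also create intense SERS hot spots, so a small trapped population could supply all the new Raman bands.

Now let's ask what fluorescence responds to. It reports dye bound to DNA, seen through a strongly absorbing and scattering suspension. This much calcium can weaken SYBR Green binding and lower the signal without any DNA touching silver. Aggregation also changes how much light gets in and out, in either direction. Our DNA-free control supplies a background, but cannot correct either effect on the labelled DNA.

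So what would we see with no reversible adsorption on dispersed particles at all? We could easily see this same fivefold drop and these same bands. The alternatives are large enough to explain the entire observation.

We should report an 80% loss of fluorescence, probably accompanied by aggregation, and no equilibrium fraction. To obtain one, we need much lower calcium, with extinction spectra or light scattering confirming dispersion, and a silver-free DNA and dye control at the same salt level. We can then pellet the particles, assay free DNA against matched standards, and check that dilution or calcium removal releases the bound DNA.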